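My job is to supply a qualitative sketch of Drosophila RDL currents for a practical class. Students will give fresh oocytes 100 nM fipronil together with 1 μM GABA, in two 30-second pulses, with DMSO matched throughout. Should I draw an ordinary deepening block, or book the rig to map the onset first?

Solvent effects would be most people's concern, but the DMSO never changes. I am, though, inferring how a response starts from how it ends, and a passing phase can point the other way. Natural killer cells in oxygen-starved blood cultures give a weaker interferon response than controls on day three, but a stronger one on day seven.

For that to spoil a qualitative sketch, there has to be an early phase of opposite sign. Lotilaner has one under these very conditions, with a first peak around 130% of control before later ones near 70%. But the students will use fipronil, which inhibits from the first pulse and inhibits further on the second. There is no reversal to miss.

I'll leave the rig free and draw the ordinary block: a first peak below control, a decline during that pulse, and a smaller second peak.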